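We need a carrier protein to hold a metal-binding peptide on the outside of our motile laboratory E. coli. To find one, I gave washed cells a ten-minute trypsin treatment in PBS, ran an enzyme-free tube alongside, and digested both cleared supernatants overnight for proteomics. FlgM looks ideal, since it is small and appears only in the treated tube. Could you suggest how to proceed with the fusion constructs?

Soluble exported proteins can appear only in the trypsin tube without being attached to the cell. Protease may change their release or recovery, so even a digested control cannot reliably subtract them. FlgM is such a protein, and a fusion could simply carry your peptide into the medium. Before cloning, sort your hits into surface-anchored, secreted and cytoplasmic groups by annotation. Mark FlgM as showing protease-dependent recovery, and choose an anchored carrier. This pattern is inferred for E. coli from limited Salmonella evidence, so confirm your choice by staining washed, intact cells.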